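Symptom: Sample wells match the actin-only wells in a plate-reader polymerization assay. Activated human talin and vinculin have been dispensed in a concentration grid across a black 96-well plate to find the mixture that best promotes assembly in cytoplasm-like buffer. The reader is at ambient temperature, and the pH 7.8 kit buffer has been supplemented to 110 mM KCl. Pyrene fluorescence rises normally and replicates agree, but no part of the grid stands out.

Likely cause: The salt was raised while temperature and pH stayed at their bench values. In wells, as in cuvettes, charge screening can abolish nucleation by this complex in cool, alkaline buffer. Body temperature and neutral pH together favor assembly and can restore a strong signal at about 100 mM KCl. Correct the conditions before expanding the grid.

Main remedy: Run the plate at 37 °C, pH 7.0 and 100 mM KCl.

1. Replace the kit buffer with MOPS containing that KCl plus 0.2 mM ATP, 0.2 mM EGTA, 1 mM MgCl₂ and 1 mM DTT. Bring it to pH 7.0 at 37 °C. Simply heating a Tris buffer shifts it by about −0.03 units per degree.
2. Preheat the reader, plate and mixture. Probe a spare filled well, because the liquid can lag behind the display.
3. Test actin-only wells at 1.5–2.5 µM. Warm reactions start sooner, so use less actin or read fewer wells if you miss the lag.
4. Load actin-only, single-protein and complex wells, with a low micromolar series of one partner. Normalize maximum slopes by dividing by the actin-only value from that plate.
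5. Run a separate activity-control plate at 20 °C in 25 mM KCl, pH 7.8. Seeded wells are no substitute, since they show only that the actin can elongate.

If both plates are negative: Suspect the protein stocks or residual autoinhibition. Confirm that vinculin has lost both head-tail contacts and that talin is fully released, with more than its vinculin-binding sites uncovered.

If the heated plate is positive: Add columns with KCl increasing toward 150 mM at unchanged temperature and pH. Confirm extra filaments by TIRF counting. Check capping independently through elongation of roughly 100 pM spectrin-actin seeds, as it can tolerate more salt. Include profilin, which strongly curbs this nucleation, before extrapolating to cells.

Limits: This recovery is known only for constitutively active talin and vinculin, and is unestablished above 100 mM KCl. Use the two plates to check any other regulator.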